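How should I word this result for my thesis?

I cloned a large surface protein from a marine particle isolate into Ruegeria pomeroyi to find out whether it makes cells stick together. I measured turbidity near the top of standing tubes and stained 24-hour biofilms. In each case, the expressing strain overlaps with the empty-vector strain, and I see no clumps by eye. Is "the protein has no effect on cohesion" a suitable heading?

That heading goes beyond your data. For now, say that it did not promote aggregation in suspension under your conditions, and that cohesion after forced contact is untested.

Standing tubes reveal only cells that collide, attach and build clumps big enough to sink. Biofilm staining depends on attachment to the well. A protein can fail both tests and still make packed cells harder to separate. You can test that by watching a pellet disperse.

1. Grow both strains to late exponential phase, then dilute with growth medium to OD600 0.5.
2. Put 5 mL into identical 15 mL tubes and spin at about 3,200 × g for five minutes at 4 °C.
3. Do not decant, flick or vortex. Everything depends on starting with an intact pellet, because breaking it up throws away the signal.
4. Place the tubes on a roller at 33 rpm at room temperature.
5. At 0, 30, 45, 60, 90 and 120 minutes, take three 100 µL samples from the top and read their OD600.
6. Only then resuspend completely and compare total OD, to catch unequal growth or lysis.
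7. Do at least three independent experiments, with four-hour settling tubes alongside.

For each curve, calculate AUC = Σ (tᵢ₊₁ − tᵢ) × (ODᵢ + ODᵢ₊₁)/2. Compare strains by one-way ANOVA with Tukey's test, treating each experiment as one replicate. A lower AUC suggests stronger associations, although altered packing or sticking to the tube could contribute. It does not prove direct binding or a natural role.

The method rests on very few proteins in a single marine strain, so adjust the spin and timing until your control disperses over several readings. Claim a negative only if surface display is confirmed and the confidence interval for the AUC difference fits within a margin you set in advance. Give settling, biofilm and dispersal their own statements.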